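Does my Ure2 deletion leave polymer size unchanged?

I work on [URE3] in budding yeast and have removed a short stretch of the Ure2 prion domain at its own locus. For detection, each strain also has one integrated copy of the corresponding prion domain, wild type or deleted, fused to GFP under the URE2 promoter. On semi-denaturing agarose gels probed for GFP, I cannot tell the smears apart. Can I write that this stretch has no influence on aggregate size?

Best answer: First repeat the comparison in [URE3] strains that lack the GFP fusion. Detect Ure2 with an antibody against the protein itself, match protein levels, and base your claim on that pair.

Your fusion joins the aggregates you are measuring, and a co-expressed prion-domain fragment can erase a mutation's effect on their size. This can happen with one copy, the native promoter and the matching deletion. Replicates will not expose it, because each contains the same fragment.

If later work needs a tag, try full-length Ure2 carrying the corresponding allele. Run the tagged pair beside the untagged pair, and keep the construct only if it reproduces the direction and rough size of any difference.

The evidence for such masking is narrow. It concerns one Sup35 deletion in strong [PSI+] in one background, so Ure2 may behave differently, and your deletion may really do nothing. The fusion-free gel will tell you. Until then, write that you detected no size difference in the presence of the tagged prion domain, and leave the deletion's own effect open.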